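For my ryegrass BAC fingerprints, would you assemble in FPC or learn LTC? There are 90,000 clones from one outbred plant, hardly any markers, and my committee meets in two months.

I would assemble in FPC now, then use LTC to check it. That gets you a map for the committee, while LTC's view of the overlap network helps expose false joins that you have no markers to catch.

Spend the first two weeks removing poor fingerprints, vector bands and neighbouring well contamination. Assuming capillary fingerprints, start around 1e-75, run the DQer on contigs with over 10% Q clones, and relax in steps of five orders of magnitude to about 1e-45, merging ends and adding singletons as you go. Save every stage and aim for a draft by week four.

Then give LTC two weeks on the same cleaned data. Inspect your largest contigs for branches or joins held by one clone, and split those you can't support. Also inspect any still above about 20% Q clones, since false joins can survive a stringent build and the DQer. That warning may not hold in ryegrass, so check a few against low-Q contigs by aligning BAC ends to a reference, and never split on Q fraction alone. If LTC runs smoothly and gives longer, linear contigs, adopt it for the final map, as it has generally done well in repetitive wheat. I would start with it only if a colleague can get you going.

With either program, an outbred plant's two haplotypes will often assemble separately, inflating map length, so don't loosen the cutoff to force them together. Also, 90,000 clones at 120 kb is only about fourfold coverage of ryegrass, or twofold per haplotype. Tell the committee to expect many thousands of short contigs and plenty of singletons.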